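A fly biologist would reasonably assume that an antibody against a shared domain of Mmp1 detects every splice form. One form is missed, however, probably because binding needs an adjacent segment that it lacks. Material can be present and still lack what its detector responds to.

**Exercise.**

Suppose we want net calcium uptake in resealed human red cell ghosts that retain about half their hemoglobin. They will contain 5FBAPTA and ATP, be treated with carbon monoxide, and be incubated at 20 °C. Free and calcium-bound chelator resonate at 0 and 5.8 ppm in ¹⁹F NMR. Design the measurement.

**Solution.** Whenever a target can exist in several states, reading only one understates the amount. The antibody needs its segment, and NMR needs a line narrow enough to distinguish from baseline. Residual protein could broaden the line of some calcium complex, making the ghosts seem tighter than they are.

In whole red cells, an apparent protein–chelator–calcium complex hides roughly a third of chelated calcium at 20 °C. With less protein, ghosts may hide less, so test them. After incubation, wash in calcium-free saline, freeze and thaw, and record the same lysate at 20 and 37 °C. Seek a broad peak near 7.3 ppm that appears on warming and increases when an ionophore admits calcium. If it is there, run all samples as warm lysates and score its measured area as bound chelator.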